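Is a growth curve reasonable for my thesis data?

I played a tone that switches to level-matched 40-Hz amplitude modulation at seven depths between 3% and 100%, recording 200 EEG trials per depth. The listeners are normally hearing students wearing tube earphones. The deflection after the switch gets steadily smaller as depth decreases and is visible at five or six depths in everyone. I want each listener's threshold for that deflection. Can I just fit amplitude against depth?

Yes, you can. That approach runs into trouble with cochlear-implant users, whose change response tends to vanish as soon as modulation falls below full depth, even though the envelope is still encoded. There is then almost nothing to fit, and it is better to test the 40-Hz steady-state response after using its phase delay to rule out implant artifact.

Your listeners hear acoustically, and their responses decline gradually over most of your range. You have a measurable growth function, so use the ordinary analysis.

1. Filter the EEG for slow cortical potentials, for example from 1 to 20 Hz. Choose one derivation for everyone, such as Cz against the averaged mastoids.

2. Cut epochs around the switch, subtract the pre-switch baseline, and reject blinks and movement using the same rule at every depth.

3. Average by listener and depth. Measure N1–P2 in predefined windows wide enough to accommodate the later peaks that weak changes tend to produce.

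4. Estimate noise by randomly inverting half the trials, averaging, and taking the same measurement. Repeat this many times and use the 95th percentile as your criterion, because peak picking returns a nonzero amplitude even from noise.

5. Fit a simple increasing function to each listener's amplitudes and inspect the residuals. Take the depth at which it crosses the criterion as the threshold.

6. Bootstrap the trials for a confidence interval. Check that the estimate lies near the gap between the last absent response and the first clear one, and flag any estimate outside the tested range.

In your thesis, describe the result as the threshold of the cortical change response under your recording conditions. It depends partly on noise and trial count, so report both. If you also want to say how little modulation the students can hear, measure that with a listening task.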